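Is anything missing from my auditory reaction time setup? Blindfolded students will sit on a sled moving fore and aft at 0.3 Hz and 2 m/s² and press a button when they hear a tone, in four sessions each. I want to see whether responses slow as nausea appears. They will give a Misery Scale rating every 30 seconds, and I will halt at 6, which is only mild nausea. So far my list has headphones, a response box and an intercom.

Add sick bags, cleaning supplies and a consent sentence about vomiting. With that motion, expect roughly a quarter of your students to retch or vomit in one or more of their sessions, within 30 seconds of saying 6. It happens despite frequent ratings, and even after they have plateaued.

You could try halting at 4 or 5, or at the first yes to a direct nausea question, though neither is known to prevent it. Since you need reaction times during nausea, stay with 6 and put a bag within reach before every run.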